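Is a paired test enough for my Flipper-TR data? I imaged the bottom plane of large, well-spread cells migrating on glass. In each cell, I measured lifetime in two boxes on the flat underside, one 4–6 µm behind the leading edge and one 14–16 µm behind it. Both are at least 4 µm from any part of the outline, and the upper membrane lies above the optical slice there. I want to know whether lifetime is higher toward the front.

Yes. Trouble arises when a region includes the outer 1–2 µm of a cell on glass. There, the slice picks up free membrane, which reads about 0.25 ns longer than adhered membrane and creates a rim unrelated to actin. Both your boxes lie well inside that rim and contain only the attached underside, so you need no correction.

Subtract the inner box from the front box for each cell, run the paired test, and report the mean difference with its confidence interval. Keep it in nanoseconds unless you have calibrated tension for these cells.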